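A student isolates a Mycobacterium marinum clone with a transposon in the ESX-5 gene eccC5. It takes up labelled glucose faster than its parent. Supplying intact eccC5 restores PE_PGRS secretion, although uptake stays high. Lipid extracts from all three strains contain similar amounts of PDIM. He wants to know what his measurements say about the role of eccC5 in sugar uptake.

1. Does normal PDIM establish an intact barrier?

No. Isolating ESX-5 mutants selects for leaky envelopes, and PDIM loss is only one cause.

2. What should he measure next?

He should compare inhibition areas on triplicate parent, mutant and complemented lawns, using discs carrying 200 µg ampicillin plus 25 µg clavulanic acid. Larger zones suggest easier outer membrane passage.

3. What if both derivatives are hypersensitive?

A background defect is likely, since restored secretion shows that complementation worked. The high uptake also survives complementation, so he cannot assign it to eccC5.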